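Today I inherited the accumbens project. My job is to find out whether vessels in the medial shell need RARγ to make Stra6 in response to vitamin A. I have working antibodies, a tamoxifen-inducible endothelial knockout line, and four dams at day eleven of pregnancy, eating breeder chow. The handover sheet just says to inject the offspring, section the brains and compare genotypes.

What will those vessels contain on injection day? On this chow, they will already have Stra6, and weeks later I could mistake the leftovers for receptor independence. So the urgent job is finding vitamin A-free food within three days. The families will stay on it, with health checks, through tamoxifen at four weeks. Depletion alone would leave controls dim too, so at five weeks I'll restore 14,000 IU/kg for a week before collecting. Siblings kept depleted will give each genotype's baseline. Once deletion is confirmed, I'll estimate how far induction needs RARγ as 1 − (knockout rise / control rise).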